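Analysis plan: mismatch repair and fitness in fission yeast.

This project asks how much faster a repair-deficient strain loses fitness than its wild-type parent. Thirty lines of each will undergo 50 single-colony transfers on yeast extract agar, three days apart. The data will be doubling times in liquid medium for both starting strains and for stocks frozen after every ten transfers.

Both strains will be propagated from suspensions of complete colonies. Habitually sampling the center risks enriching slow, stress-hardy cells, while sampling the periphery favors quick growers. The repair-deficient strain supplies more variants for this selection, so identical toothpick technique need not cancel the bias.

On each third day, the isolated colony nearest a spot drawn before plating will be removed in full, periphery included. It will be vortexed to an even suspension in 1 mL of sterile phosphate-buffered saline and spread without delay at a previously tested dilution.

Periodic plate counts will establish viable colony size, N, separately for each strain. We will compare slopes of relative fitness against cumulative generations, counting about log₂N per transfer and treating lines as replicates.

Suspension leaves selection during growth intact. To gauge it, we will simulate 50 cycles of growth to N and random founder choice, with and without fitness effects. The importance of sampling position is unestablished in this yeast, so additional center-sampled lines will be checked against the main lines for growth and stress survival.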